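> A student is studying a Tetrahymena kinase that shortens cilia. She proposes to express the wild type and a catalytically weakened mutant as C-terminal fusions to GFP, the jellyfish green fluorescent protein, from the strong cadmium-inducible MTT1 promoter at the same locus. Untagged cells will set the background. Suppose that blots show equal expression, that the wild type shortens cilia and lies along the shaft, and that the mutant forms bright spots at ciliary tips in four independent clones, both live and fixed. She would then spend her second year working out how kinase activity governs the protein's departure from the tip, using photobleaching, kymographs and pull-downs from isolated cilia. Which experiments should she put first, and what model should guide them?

The observation to be explained is a high ratio of tip to shaft fluorescence in the mutant. Reading it as delayed departure requires that the signal represent the kinase, that the kinase sequence put it there, and that both proteins encounter comparable tips.

Autofluorescence is covered by untagged cells. A fixation artifact fails because the spots appear live, a clonal accident fails against four clones, and unequal expression is answered by the blots. Equal expression can still be excessive in both strains, however.

Nothing yet shows what GFP itself does at this dose. A cilium is a narrow compartment with traffic converging on its end, and abundant tagged protein could collect there without any physiological targeting. Untagged cells cannot reveal this. The wild type appears to exclude it, since it carries the same tag without forming spots, but the wild type also shortens cilia. It may be dismantling the distal structure where any such protein would collect. The mutant could then be displaying the default behavior of an overexpressed fusion in an intact cilium, with activity changing the tip and having no direct effect on departure.

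This is a risk and not an established explanation, but the proposed year would handle it poorly. Slow bleaching recovery, stationary kymograph traces and pull-down partners could all come from an incidental deposit.

The first experiment should therefore be GFP alone, expressed from MTT1 at the same locus and imaged at comparable ciliary fluorescence. Tip spots there would remove the main evidence for kinase-specific retention. Since free GFP is smaller and its absence from tips would not clear the fusion, the comparison should also be made with both kinases carrying a small epitope tag at near-native levels, in cilia of matched length.

The working model should be only that activity shortens cilia, with the cause of the spots unassigned. Photobleaching, then kymographs and pull-downs, become a reasonable investment if the mutant's tip enrichment survives those comparisons; otherwise the year belongs to the shortening mechanism.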